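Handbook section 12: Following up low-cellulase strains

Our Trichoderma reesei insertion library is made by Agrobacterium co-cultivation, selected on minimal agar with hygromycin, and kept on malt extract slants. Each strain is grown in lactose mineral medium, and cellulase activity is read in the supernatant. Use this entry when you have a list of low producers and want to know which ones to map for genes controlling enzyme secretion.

Mapping straight away could mislabel starving strains as secretion mutants. Auxotrophs can survive minimal selection, possibly fed by bacteria or untransformed hyphae, and this assay concentrates them because poor growth yields little enzyme.

1. Isolate bacteria-free, single-spore cultures on rich agar to remove possible feeders.
2. Wash the spores, since carried-over nutrients hide requirements.
3. Spot equal numbers separately on rich, minimal and screening media, including the parent. Good growth only on rich medium suggests auxotrophy.
4. Add amino acids, vitamins or nucleobases, pooled and then singly. Recovery of both biomass and activity points to a nutritional cause.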